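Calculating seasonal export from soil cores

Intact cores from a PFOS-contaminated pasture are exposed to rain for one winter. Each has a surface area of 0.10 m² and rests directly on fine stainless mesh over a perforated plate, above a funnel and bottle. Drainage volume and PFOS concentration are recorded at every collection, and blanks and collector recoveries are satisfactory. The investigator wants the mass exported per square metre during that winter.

First consider what lies between the soil and the bottle. Where water crosses a drained sand bed, air-water interfaces can hold back PFOS for roughly 65 mm of drainage per centimetre of sand, and leachate then understates release. These cores sit directly on mesh. There is no bed to accumulate PFOS, and the collectors have been checked, so the ordinary calculation applies.

Multiply each concentration C by its collected volume V, add the products, and divide by the core area a. The export is E = Σ(CV)/a. With concentrations in micrograms per litre, volumes in litres and a = 0.10 m², the answer is in micrograms per square metre. The flow-weighted mean concentration is Σ(CV)/ΣV.

Calculate both quantities separately for each core, then report their means and spread together with the winter's drainage depth. Any retention at air-water interfaces within the soil is part of the behaviour being measured and needs no correction. The collected mass can be read as the export from these cores over that period.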